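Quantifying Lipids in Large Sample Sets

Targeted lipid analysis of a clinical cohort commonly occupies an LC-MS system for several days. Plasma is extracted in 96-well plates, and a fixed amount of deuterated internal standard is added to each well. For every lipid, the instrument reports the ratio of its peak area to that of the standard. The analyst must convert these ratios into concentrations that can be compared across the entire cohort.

Internal standards cancel much variation, but the ratio itself may change with time, most notably for sphingolipids. A 10% fall in calibration slope makes results from the original curve about 10% low. Neither good linearity nor a pooled curve prevents such a trend.

Calibration should therefore be local. Include a full standard series and about six pooled quality controls per plate, evenly spaced, and randomise the study groups. Fit each series as R = a + bC, weighted 1/C, where R is the ratio and C the concentration. Discovery work requires r² above 0.99 and at least six standards within 25% of nominal.

Convert each injection with the acceptable curve nearest in time on the same instrument. Use C = (R − a)/b for standards in analyte-free matrix, or C = R/b for spiked plasma with negligible blanks.

Finally, inspect slopes and controls over time for each class. Corrected controls should show neither trends nor steps, and a coefficient of variation within 25%. The drift is poorly understood, and classes that prove stable may need no correction.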